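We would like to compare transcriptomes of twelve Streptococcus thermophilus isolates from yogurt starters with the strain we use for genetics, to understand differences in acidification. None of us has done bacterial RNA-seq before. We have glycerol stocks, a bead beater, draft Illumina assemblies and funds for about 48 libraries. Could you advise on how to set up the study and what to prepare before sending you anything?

I would sequence all thirteen strains in milk at one matched stage of acidification, with three independent cultures each. That uses 39 libraries. Spend the other nine on a later time point for your genetics strain and the fastest and slowest acidifiers.

First, record pH curves at 42 °C in one batch of heat-treated 10% reconstituted skim milk, using standardized precultures and inocula. Check the assemblies for prtS, since this protease often explains fast acidification. Then harvest at a fixed pH, around 5.8 to 6.0, because sampling at a fixed time would mostly compare growth stages. Grow one replicate of every strain on each of three days and randomize extraction order. Lactose M17 makes extraction easier and is a reasonable fallback, but its peptides can hide differences in proteolysis.

Practice extraction on two strains before collecting real samples. Stabilize or chill immediately, clear the casein with sodium citrate, pellet cold and snap freeze, keeping handling brief and identical. Beat with 0.1 mm beads in TRIzol for three 40 second bursts, cooling between them, then treat with DNase and clean up on a column. Aim for 1 µg of RNA with a RIN of at least 7, and store backup pellets at −80 °C.

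Order stranded libraries with bacterial rRNA depletion, not poly(A) selection, and about 10 million reads each. Confirm the facility's input requirements before shipping on dry ice.

Your draft assemblies are adequate. Annotate them all with Bakta, define orthologs with Panaroo, map each strain to its own assembly and compare shared genes in DESeq2, accounting for day and gene length. Treat missing genes separately, and relate expression to acidification rate across the panel, since your genetics strain may be atypical.

For analysis, have the assemblies, pH curves, RNA quality reports and a sample sheet listing strain, day, harvest pH and extraction batch. Keep the raw FASTQ files, though count tables and summaries are what I can best help with here.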